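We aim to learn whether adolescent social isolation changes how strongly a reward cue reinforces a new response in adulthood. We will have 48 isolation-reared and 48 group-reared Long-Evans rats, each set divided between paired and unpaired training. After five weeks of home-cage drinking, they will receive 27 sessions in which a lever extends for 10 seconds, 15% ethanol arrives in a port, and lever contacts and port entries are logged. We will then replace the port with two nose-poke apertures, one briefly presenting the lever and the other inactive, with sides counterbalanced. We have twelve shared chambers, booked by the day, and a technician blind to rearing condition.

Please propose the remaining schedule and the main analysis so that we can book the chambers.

The booking depends mainly on whether one test session can reveal acquisition of the new response. The apertures will replace a port where the rats have collected ethanol for 27 sessions, and poking resembles port entry. Early responding may therefore spill into both holes as animals search for ethanol and explore the altered wall. If isolated rats persist longer in that search, a single test could make their cue look like a weaker reinforcer. I cannot say how large this effect will be, but repeated sessions would let a preference emerge. Results differ between laboratories, though, and with food cues a single session often suffices. Testing for too long has its own cost, because the lever is now presented without ethanol and its value should extinguish.

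Other concerns are largely covered. General hyperactivity should appear in the inactive aperture, while attraction to a moving lever for its own sake should appear in the unpaired groups. Counterbalancing handles side bias. Isolation might also change drinking or sign-tracking, but those are possible routes to the effect, so adjusting for them or selecting only sign-trackers would distort the main comparison. With 24 rats per cell, a modest interaction could remain uncertain, which makes its confidence interval important.

Book eight squads of twelve daily, balanced across the four groups and run at consistent times, assuming about an hour per squad. After home-cage drinking, reserve one habituation day, 27 training days, one day to refit the chambers and four consecutive test days, making 33 chamber days. Analyse nose-poke counts with a negative binomial mixed model containing rearing, pairing, aperture, session and their interactions, with random effects for cage and rat, including each rat's aperture preference. The primary contrast should be rearing by pairing by aperture, averaged over the four tests, which asks whether isolation changes the preference for the active hole beyond that seen after unpaired training.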